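Growing a crystal lets a chemist determine a compound's structure. During weeks in watery ethanol, however, a trifluoromethyl group on an aromatic ring can become a carboxylic acid, leaving a handsome crystal of the wrong substance.

Golgi-Cox staining displays neurons through a long soak in metal salts. Warmth speeds diffusion, but thawed, unfixed brain also digests itself, probably ahead of the stain, and fewer neurons show. Both preparations allow time for an unwanted change alongside the intended one.

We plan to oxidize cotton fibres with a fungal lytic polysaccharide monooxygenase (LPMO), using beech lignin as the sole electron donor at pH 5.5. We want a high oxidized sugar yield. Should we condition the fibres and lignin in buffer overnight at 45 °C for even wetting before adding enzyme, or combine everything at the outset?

Conditioning is another useful step during which other reactions may proceed.

| Case | Intended process | Possible loss |
|---|---|---|
| Crystal | Growth | Original compound |
| Brain | Staining | Intact neurons |
| Slurry | Wetting | Capacity to support oxidation |

The match is one of pattern only. With wheat-straw lignin and swollen cellulose, a warm day without enzyme can lower the eventual yield, but the mechanism is unknown. Suspect a similar shortfall here, which might be blamed on cotton's resistance. Cold protects the brain tissue, but is untested for the slurry.

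Prefer the second option, adding fresh lignin, cellulose and enzyme together. Start with 10 mg/mL lignin, kept dry until use, and retain both liquid and solids. Because results are mixed across laboratories, compare the two schedules in replicate with equal time after enzyme addition. Adopt conditioning only if its blank-corrected oxidized sugar signal is about as high as the fresh mixture's, or higher.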